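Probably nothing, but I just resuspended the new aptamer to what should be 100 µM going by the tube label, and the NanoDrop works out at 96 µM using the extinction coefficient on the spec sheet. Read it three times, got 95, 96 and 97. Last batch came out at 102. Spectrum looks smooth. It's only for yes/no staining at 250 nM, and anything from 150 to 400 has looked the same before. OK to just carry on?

Yes, carry on. A 4% difference is within normal error for the supplier's yield, your pipetting and the NanoDrop. Treating the stock as 100 µM gives you 240 nM instead of 250, comfortably inside the range that has worked before, so there's no need to adjust the dilution.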